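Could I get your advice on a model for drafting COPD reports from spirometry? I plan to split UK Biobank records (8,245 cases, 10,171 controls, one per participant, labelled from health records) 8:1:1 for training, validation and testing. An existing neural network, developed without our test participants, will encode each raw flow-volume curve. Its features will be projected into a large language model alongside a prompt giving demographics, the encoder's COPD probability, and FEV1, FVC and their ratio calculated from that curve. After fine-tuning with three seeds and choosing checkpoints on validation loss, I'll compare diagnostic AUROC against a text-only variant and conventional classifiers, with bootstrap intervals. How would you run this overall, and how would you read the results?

I'd run it as planned, reading a gain over the text-only variant as useful information from the curve features. Could the supplied FEV1, FVC and ratio be doing all the work? They may do much of it, but that would mislead you only if they defined the labels, were withheld from the comparators, or went missing in use. Your labels come from health records, and any curve you can encode also yields those numbers. Give the text-only variant the identical prompt, include the encoder alone among your classifiers, and bootstrap paired AUROC differences, reporting each seed. The reading holds: a consistent gain supports the projected features, while a tie suggests the prompt suffices for diagnosis.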